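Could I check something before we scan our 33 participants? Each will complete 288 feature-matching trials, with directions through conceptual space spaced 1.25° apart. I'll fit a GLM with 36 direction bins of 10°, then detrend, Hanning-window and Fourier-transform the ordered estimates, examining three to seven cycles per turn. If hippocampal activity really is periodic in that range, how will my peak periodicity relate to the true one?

Let's start inside the hippocampus. On each trial it responds to one direction, and it never encounters our bins. It may adapt or lose attention over the minutes, but with directions shuffled across time, that adds noise without favouring any angular frequency.

Could binning distort its response afterwards? We have eight evenly spaced directions per bin, giving twelve bins per cycle for a threefold signal and about five for a sevenfold one. Averaging over 10° reduces their amplitudes by roughly 1% and 6%, without moving either frequency. Our Nyquist limit is 18 cycles, so aliasing into our range would need a strong component at 29 cycles or above, which is implausible and would be heavily attenuated anyway.

Next we detrend and window. Linear detrending removes only a little of a signal with three or more cycles. The Hanning window spreads a peak into its immediate neighbours at about half amplitude, but leaves the centre tallest. These effects could reorder nearly tied components, but wouldn't displace a dominant one.

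So, given adequate signal, we should recover the true periodicity: threefold activity peaks at three, and sixfold at six. We can go ahead as planned, reading the shoulders beside the peak as expected window leakage.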